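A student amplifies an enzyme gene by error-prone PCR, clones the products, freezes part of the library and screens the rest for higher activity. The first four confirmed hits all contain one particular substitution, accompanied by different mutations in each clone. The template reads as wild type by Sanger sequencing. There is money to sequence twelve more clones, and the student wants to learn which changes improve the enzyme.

**Question 1. Do the four hits show that the common substitution helps?**

They do not. A variant making up less than roughly 15–20% of the template can escape Sanger detection and then dominate the library through a bottleneck. Its copies acquire further errors, which makes them look unrelated. At a starting frequency f, a neutral change occurs in all k hits with probability f^k. For f = 0.9 and k = 4, that is about two in three.

**Question 2. How should the remaining money be spent?**

The student should sequence eight more hits and, most importantly, four random clones from the frozen library, grown with selection for the plasmid alone. These give a rough estimate of f, which the template cannot supply. How often libraries are skewed this way is uncertain, so it is worth checking directly.

**Question 3. How should the random clones be interpreted?**

If they carry the substitution, it is probably background, and the hits' other changes take priority. If they lack it, dominance is unlikely, but establishing rarity takes more clones. Either way, the student should test single mutants against a purified, verified parent.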